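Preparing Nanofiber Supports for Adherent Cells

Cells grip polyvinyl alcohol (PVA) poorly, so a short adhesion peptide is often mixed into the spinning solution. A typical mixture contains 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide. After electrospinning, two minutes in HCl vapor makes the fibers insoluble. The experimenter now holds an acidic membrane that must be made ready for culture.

Make the first soak 1 M NaOH, which is corrosive, for 12 hours at room temperature. Only then wash with culture medium, repeating until the pH stays at that of fresh medium. The order matters because curing stabilizes the fibers without securing the peptide. If water or medium comes first, the peptide leaches out over about a day, leaving an intact membrane that holds cells no better than plain PVA. Alkali given first retains the peptide without separate coupling. The mechanism is unknown, and retention over weeks is unproven, so check longer cultures with fluorescent peptide.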